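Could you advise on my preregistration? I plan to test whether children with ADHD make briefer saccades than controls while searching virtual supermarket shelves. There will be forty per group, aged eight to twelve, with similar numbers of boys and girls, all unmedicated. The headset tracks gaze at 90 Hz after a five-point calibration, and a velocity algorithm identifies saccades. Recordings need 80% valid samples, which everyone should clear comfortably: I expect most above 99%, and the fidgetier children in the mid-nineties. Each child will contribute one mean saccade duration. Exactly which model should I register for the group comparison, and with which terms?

With one mean per child and independent groups, ordinary linear regression is enough, and there is no need for a participant random effect. Medication is ruled out, sex is balanced, and age is worth including for precision. The harder issue is whether the tracker could produce briefer saccades in children whose eyes move normally.

At 90 Hz, samples arrive about 11 ms apart, so a typical saccade spans only three to five. Coarse timing alone should largely average out over many saccades. Missing samples will not, because a gap can truncate or split a saccade, and longer saccades are more likely to contain a gap and be discarded. Interpolation could instead lengthen events and hide a real difference.

Does a drop from 99% to 95% validity matter? It sounds slight, but it is five times as much loss, probably concentrated around rapid head and eye movements. The fidgetier children are likely to be disproportionately in the ADHD group, and the 80% threshold will exclude none of them. Since each child's mean will be precise, a bias of a millisecond or two could pass for a diagnostic effect. I cannot be sure it will occur, but I think the risk is substantial enough to shape the primary model.

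Smaller saccades are also briefer, but amplitude may be part of how search really differs in ADHD, so adjusting for it would change the question.

I would register a linear regression of mean saccade duration on group, age and each child's percentage of valid samples, with both covariates continuous and centred, and no interactions. Calculate validity before any gap filling, and test the group coefficient two-sided with HC3 standard errors. Because validity may partly track symptom severity, register the model without it as the one sensitivity analysis, stating that a difference found only there cannot be separated from tracking quality.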